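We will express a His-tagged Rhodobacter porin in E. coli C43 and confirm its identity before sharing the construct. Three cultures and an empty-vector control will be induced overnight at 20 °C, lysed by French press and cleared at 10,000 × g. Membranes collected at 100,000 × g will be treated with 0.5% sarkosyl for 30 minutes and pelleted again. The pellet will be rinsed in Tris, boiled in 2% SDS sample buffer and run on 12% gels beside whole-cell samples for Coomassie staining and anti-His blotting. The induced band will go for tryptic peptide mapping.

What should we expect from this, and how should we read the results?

The likely result is an induced, His-reactive band near the predicted monomer mass, probably in the 30 to 40 kDa range. Boiling in SDS should dissociate porin trimers, so their absence means nothing. If the protein reaches the outer membrane, it should be enriched in the sarkosyl-insoluble pellet, although the yield of a foreign porin is hard to predict.

That pellet will also contain the host's OmpA and porins, which run in much the same region, so a strong Coomassie band alone could mislead. The empty-vector lane and anti-His blot address this, and peptide mapping should distinguish the Rhodobacter sequence even in a mixed gel slice. Some host peptides are to be expected and would not undermine the identification.

The protein might instead form inclusion bodies and be lost in the 10,000 × g spin, or be partly extracted by sarkosyl. Either would give a weak pellet signal, but the whole-cell lanes would still show expression and could supply the band for mapping. A tag placed ahead of a signal peptide could be cleaved off, leaving a negative blot, yet the peptides would still identify the protein. Conversely, small aggregates can sediment with membranes and resist sarkosyl, so presence in the pellet does not prove folding or insertion. That would matter for a claim about localisation or channel activity, but the aim here is only identity.

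The work can go ahead as written. An induced band in all three cultures, absent from the empty-vector blot and yielding several unique peptides spread across the expected sequence, is sufficient grounds for sharing the construct as one that expresses the intended porin.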